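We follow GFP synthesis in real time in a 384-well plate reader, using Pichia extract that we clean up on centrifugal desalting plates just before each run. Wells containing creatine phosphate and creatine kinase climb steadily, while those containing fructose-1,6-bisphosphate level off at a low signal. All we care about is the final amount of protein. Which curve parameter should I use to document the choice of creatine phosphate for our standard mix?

Repeat the run with fresh extract that bypasses the desalting plate before you document anything. Those plates perform gel filtration, just as a gravity column does, and probably retain small molecules that glycolysis needs to make ATP from fructose-1,6-bisphosphate (FBP). Creatine kinase works independently of that pathway, so no curve parameter can make your comparison even.

Split one clarified preparation, spin half through the resin and leave the rest untouched. Lay out all four pairings of extract and energy source, at 20 mM source and 35% extract. Keep the same GFP template, and give every pairing its own no-template wells, because background fluorescence may differ. Compare the blank-corrected plateaus.

The order may flip, with FBP reaching around double the creatine phosphate yield in untreated extract. Spiking desalted wells with NAD and phosphate is unlikely to reproduce this, and extra NAD can hurt untreated extract.

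Because the evidence is still sparse, tune each source with magnesium, buffer, nucleotides and potassium, then repeat on new batches. Standardise on untreated extract with FBP if it equals or exceeds your best alternative.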